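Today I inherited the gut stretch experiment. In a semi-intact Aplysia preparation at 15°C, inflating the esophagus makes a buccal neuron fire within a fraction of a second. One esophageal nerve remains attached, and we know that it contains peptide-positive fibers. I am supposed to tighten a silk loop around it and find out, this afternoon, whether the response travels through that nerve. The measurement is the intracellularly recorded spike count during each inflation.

I need to record the same cell's response to identical inflations immediately before and after tightening the loop. I will collect several well-spaced baseline responses, pull the knot tight without dislodging the electrode, let any injury discharge settle, and repeat. Then I will inject current to check that the cell still fires normally.

The peptide fibers did make me think about waiting. When a tie is used to trace the origin of immunostained axons, the animal needs three days before fixation, because the disconnected stretch loses its staining slowly and buildup may never show. My measurement, however, is spikes. A crushing knot stops conduction at once, however much peptide remains in the axons, so this afternoon is fine.

If the response disappears while the cell stays healthy and the gut distends as before, I will conclude that it needs this nerve. If it persists, I will check the block by stimulating beyond the knot, then look for movement artifacts or another route. I will repeat this in further preparations.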